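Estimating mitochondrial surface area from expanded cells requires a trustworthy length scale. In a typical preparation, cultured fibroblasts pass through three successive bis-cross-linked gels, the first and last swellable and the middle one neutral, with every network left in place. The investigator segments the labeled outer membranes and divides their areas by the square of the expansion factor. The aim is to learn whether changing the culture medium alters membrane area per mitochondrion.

That division assumes uniform swelling, which must be protected during casting. Polymerized gels retain pendant vinyl groups, so direct re-embedding can join the networks and restrain them unevenly. A 10% local length error becomes roughly 20% in area. Before each re-embedding, consume these groups with 0.2% ammonium persulfate and 0.2% TEMED in pure water containing no monomer (2.5 hours, 37 °C, gentle agitation). Wash in water for 30 minutes each at 37 °C and room temperature. The improvement is not well established, so compare distortion in treated and untreated preparations before calculating areas.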